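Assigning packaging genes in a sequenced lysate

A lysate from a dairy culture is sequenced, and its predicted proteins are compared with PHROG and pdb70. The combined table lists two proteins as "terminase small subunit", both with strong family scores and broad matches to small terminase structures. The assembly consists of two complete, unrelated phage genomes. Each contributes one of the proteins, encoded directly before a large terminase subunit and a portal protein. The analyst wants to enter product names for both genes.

Most people would first copy the best family label for each protein, and here that gives the right answer.

Copying goes wrong when a family carries the wrong name, because the score measures only similarity to that family. The warning signs are a normally single role appearing twice within one genome, neighbors from another pathway and structural matches to a different kind of protein. In Kuttervirus, phrog_800 shows all three. Although the September 2021 release calls it a small terminase subunit, it lies far from the usual terminase pair among nucleotide metabolism genes and resembles deoxynucleoside kinases. Such agreement overrides even a strong family match, though the replacement function remains a prediction.

In this lysate, the two entries belong to separate genomes, so each phage has just the one small subunit it needs. Both genes occupy the expected position, and the structural matches support their names.

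The analyst should therefore split the table by genome, enter "terminase small subunit" for both, and record the families and database release. Neither label needs further investigation.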